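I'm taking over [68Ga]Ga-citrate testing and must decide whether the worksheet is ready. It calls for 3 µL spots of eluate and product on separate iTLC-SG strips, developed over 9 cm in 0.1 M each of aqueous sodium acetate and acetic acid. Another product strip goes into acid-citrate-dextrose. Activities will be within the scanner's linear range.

Detector saturation comes to mind first, but the specified activities exclude it.

I am still naming a compound from its mobility, which fails if something else keeps up with it. An oligonucleotide can seem albumin-bound in plasma lacking albumin, possibly by riding on another protein of that size. For my purity to be inflated, free gallium would have to reach the product region, as part of it can on cellulose paper in this buffer.

These strips are iTLC-SG, though, where free gallium stays near Rf 0.1 and citrate runs near 0.9. Results elsewhere are mixed, and checking the eluate strip already on the worksheet covers that. I'll proceed unchanged, dividing the acetate scan around 0.5 and reading colloid from the acid-citrate-dextrose strip's origin.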